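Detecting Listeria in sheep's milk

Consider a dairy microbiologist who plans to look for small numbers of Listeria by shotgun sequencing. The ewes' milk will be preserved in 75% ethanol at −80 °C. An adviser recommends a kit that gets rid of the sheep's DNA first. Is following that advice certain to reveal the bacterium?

No, although untreated extracts can bury rare bacteria under host reads. HostZERO depletion after such storage does allow detection of Brucella abortus in cow's milk at a few tens of cells per mL. Listeria needs its own pilot.

Spike milk well above the qPCR detection limit, then preserve it as planned. Extract triplicates with the same kit, with and without depletion, including unspiked milk and blanks. If qPCR shows a better target-to-host ratio and target well above controls, confirm by sequencing at realistic levels and adopt depletion. Otherwise, extract total DNA or change preservation.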